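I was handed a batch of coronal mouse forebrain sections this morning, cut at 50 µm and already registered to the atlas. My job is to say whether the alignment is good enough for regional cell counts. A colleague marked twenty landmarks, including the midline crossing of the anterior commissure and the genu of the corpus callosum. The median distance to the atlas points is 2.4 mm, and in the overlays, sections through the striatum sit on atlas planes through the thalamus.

Can I take this distance at face value? It contains my colleague's marking error as well as the registration error. That matters when the total is small enough for a person to have caused it, perhaps a few sections' worth. Then I would want her and the software to work through a simulated stack with known transforms, so that I could score each separately.

But 2.4 mm is 48 sections. She could not plausibly miss the commissure's crossing by that much, and the overlays show the wrong anatomy without relying on her marks at all. Measuring her share would not change my decision, so I will use the ordinary reading: this registration has failed.

I will report the 3D landmark distances with a few overlays and put the counts on hold. Next I will check the section order, the spacing and voxel size in the configuration, and the starting position along the anterior-posterior axis. Once I have found the fault, I will rerun the registration and recompute the distances from the same marks.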